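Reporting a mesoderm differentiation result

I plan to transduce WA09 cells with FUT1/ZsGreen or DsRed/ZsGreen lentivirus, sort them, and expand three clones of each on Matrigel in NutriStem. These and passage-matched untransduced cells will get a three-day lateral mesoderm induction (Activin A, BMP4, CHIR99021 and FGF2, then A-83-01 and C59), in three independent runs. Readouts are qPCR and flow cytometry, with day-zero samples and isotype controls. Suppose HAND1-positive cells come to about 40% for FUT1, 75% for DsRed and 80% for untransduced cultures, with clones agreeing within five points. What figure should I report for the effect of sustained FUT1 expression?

The choice turns on which comparator shares everything with your FUT1 cells except FUT1. Untransduced cells have skipped lentiviral integration, ZsGreen expression, sorting and clonal expansion, so comparing against them would credit FUT1 with any effects of that handling. The DsRed clones have been through all of it.

I would still ask whether DsRed adds something that doesn't cancel. It could burden the cells, or its fluorescence could spill into the HAND1 channel and inflate the control. But spillover would have to create nearly half of the control's positive events to explain the gap, which should be obvious in your day-zero and isotype samples. The untransduced cells also reach 80% with no fluorescent protein at all. Barring large opposing errors, the net effect of the control vector and handling is only about five points.

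Integration sites and clonal variation also differ between the groups. However, three clones per construct agreeing within five points make those an unlikely source of a difference seven times that size.

I would report that sustained FUT1 expression reduced HAND1-positive cells at day three by about 35 percentage points, from 75% in DsRed controls to 40%. That is a relative reduction of about 47%. Give the interval from your clone and run data, and show the untransduced 80% alongside as evidence that the control procedure had little effect. Since FUT1 is expressed throughout, the figure covers its effects both before and during induction.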